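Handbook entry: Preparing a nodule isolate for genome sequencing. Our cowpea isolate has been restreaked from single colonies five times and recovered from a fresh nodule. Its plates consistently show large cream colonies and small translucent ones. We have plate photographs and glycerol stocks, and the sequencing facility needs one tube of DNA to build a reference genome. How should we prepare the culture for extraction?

First establish how many organisms you have. Different bacteria can stay together through streaking and share a nodule, so this tube could contain two genomes.

1. Suspend one colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. This matters most, because further streaking may only transfer intact clumps.
2. Run that treatment at several dilute concentrations beside a detergent-free control, since the best concentration is unsettled. Use one that both types survive, because killing a partner imitates purification.
3. Dilution-plate and incubate for at least a week so that slow growers appear.
4. Subculture several colonies of each type. Require one morphology and matching BOX-PCR fingerprints across three independent cultures per line, which shows that it breeds true.
5. Compare fingerprints and 16S sequences between lines, because partners can share a species name.
6. Inoculate cowpea with each line alone, including uninoculated controls, to learn which nodulates. Keep the non-nodulators too.

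Extract DNA separately from stable, genetically distinct lines. Consider one dimorphic strain if the types match genetically, especially if dispersed cells still produce both.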